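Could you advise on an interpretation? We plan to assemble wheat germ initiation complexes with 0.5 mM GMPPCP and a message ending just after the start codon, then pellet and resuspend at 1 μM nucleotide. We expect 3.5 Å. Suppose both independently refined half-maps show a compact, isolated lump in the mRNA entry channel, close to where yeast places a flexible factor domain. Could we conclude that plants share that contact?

Noise would be most people's concern, but a lump that appears in both independent half-maps is unlikely to be random.

I am more interested in the fact that your design leaves a binding surface without its natural partner, while bathing it in something chemically similar. A small mimic can settle on such a surface, and may still be there after a buffer change, because some liquid always travels with a pellet and bound molecules need not leave promptly.

Your short message leaves the channel's basic residues and stacking surfaces free, and GMPPCP has the phosphates and base to use them. You could therefore claim a conserved contact on the strength of something you pipetted in. The evidence for this is tentative even in mammalian ribosomes, so in wheat it is only a suspicion, but your nominal 500-fold dilution doesn't dispose of it.

Test the added nucleotide before the yeast domain. Compare the lump with a nucleotide elsewhere in your map: GMPPCP is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. If the smaller size matches, fit GMPPCP, looking for a flat, stacked base and phosphates near basic residues or magnesium. Try your other additives too, refining against one half-map and checking against the other. The direct test, if the complex tolerates it, is assembly without GMPPCP, which should remove the lump if that is its source. If the fit holds, report density consistent with GMPPCP, probably from reconstitution at 0.5 mM, and make no claim about a shared contact.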